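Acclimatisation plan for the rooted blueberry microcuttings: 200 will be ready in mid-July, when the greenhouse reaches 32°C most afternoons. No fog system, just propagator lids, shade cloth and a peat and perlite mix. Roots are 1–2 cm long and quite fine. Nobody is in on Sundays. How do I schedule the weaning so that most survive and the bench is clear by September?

Plan on four weeks of weaning and two of hardening, which clears the bench by the end of August. Heat under closed lids is your main risk, so spend the first 10 to 14 days in a room at 22 to 25°C under lights for 16 hours a day, if you can. Otherwise, use the coolest bench under 70 to 80% shade, hung well above the lids.

1. The week before, test a closed, moist tray with a max/min thermometer. If it exceeds about 30°C, add shade or start somewhere cooler, such as beside a north wall. Check that the mix is unlimed, at pH 4.5 to 5.5.
2. Plant early on a Monday or Tuesday. Gently rinse off the agar, set the roots into holes in moist plugs without firming hard, and cover each tray immediately. Use rainwater if your tap water is hard.
3. For days 1 to 10, keep the vents closed or barely cracked. Check daily, mist only if needed and remove any mouldy plants.
4. Over days 11 to 17, open the vents gradually, then prop the lids up by 1 to 2 cm.
5. During days 18 to 28, remove the lids for an hour or two each morning, building up to all day. Start quarter-strength ericaceous feed once new leaves appear.
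6. In weeks five and six, reduce to 40 to 50% shade, then move the trays to a sheltered, shaded frame outside.

Make each change early in the week, never on a Saturday. Before Sundays, water well, go back one stage of venting and leave the trays on wet capillary matting fed from a reservoir. Avoid standing them in water, as the fine roots rot easily.

Try each step on one tray a day ahead of the rest. If it wilts, cover it again and wait three days. Stragglers can finish under a lid in the outdoor frame, so they needn't hold up the bench.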